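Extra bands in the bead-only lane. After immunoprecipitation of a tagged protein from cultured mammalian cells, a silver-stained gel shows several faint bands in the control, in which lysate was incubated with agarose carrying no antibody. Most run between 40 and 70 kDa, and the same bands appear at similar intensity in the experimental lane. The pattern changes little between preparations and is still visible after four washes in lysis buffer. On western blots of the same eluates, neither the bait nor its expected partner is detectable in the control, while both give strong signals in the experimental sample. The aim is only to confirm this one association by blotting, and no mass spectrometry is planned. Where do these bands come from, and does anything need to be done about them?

These are ordinary background bands, and you don't need to do anything about them. Your bait and partner are strong in the IP and undetectable in the control, which is the comparison that matters for confirming the association by blotting.

The bands are most likely abundant lysate proteins sticking to the agarose. Actin (42 kDa), tubulin and EF1A (about 50 kDa), and Hsp70 are common in this range. Keratin from handling may contribute too, at roughly 50 to 68 kDa. Silver detects around a nanogram of protein, so a completely blank control would be unusual. I would keep your four washes, since harsher conditions could cost you the partner.

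For the final figure, I would do the following:

1. Run 1 to 5% of the input beside equal fractions of the control and experimental eluates, on the same membrane at the same exposure.
2. Include an anti-tag IP from cells lacking the tagged bait, if you haven't already. Plain agarose tests sticking to the beads, while this also tests whether the antibody itself captures the partner. Isotype-matched IgG is a reasonable substitute if you have no such cells.
3. Show that the result holds in about three independent lysates, which your existing preparations may already cover.

If you ever need a cleaner stained gel, preclear the lysate with plain agarose for 30 to 60 minutes at 4 °C and move the beads to a fresh tube at the last wash, which leaves behind protein stuck to the plastic. Eluting with tag peptide, where available, also helps. For the present purpose, you can drop the silver stain and save that eluate for blots.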